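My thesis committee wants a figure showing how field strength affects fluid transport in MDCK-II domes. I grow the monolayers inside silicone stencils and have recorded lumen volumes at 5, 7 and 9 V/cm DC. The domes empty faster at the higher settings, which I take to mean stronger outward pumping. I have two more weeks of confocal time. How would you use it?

I would repeat the series with the monolayer held still. Fields drive collective migration, which probably compromises dome rims, so your trend could reflect movement. Stalled domes generally inflate.

During week one, titrate LY294002, a PI3K inhibitor, on flat sheets at each field strength. Aim for zero velocity along the field. Expect to need about 25 µM, while doubling that can reverse migration. Peel off your stencils first, since silicone can soak up the drug.

During week two, preincubate for an hour and perfuse at the chosen dose. Include powered and sham chambers, both treated and untreated. Capture each dome and its neighboring cells in 1 µm slices at least every ten minutes.

Before viewing volumes, fix one speed cutoff from the shams. Build your figure from domes below it, normalized to baseline and compared with treated shams. Show migrating domes separately, and check that emptying becomes filling as speed declines.

Claim only a direction, because this approach rests on one cell line and a drug that could alter pumping.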